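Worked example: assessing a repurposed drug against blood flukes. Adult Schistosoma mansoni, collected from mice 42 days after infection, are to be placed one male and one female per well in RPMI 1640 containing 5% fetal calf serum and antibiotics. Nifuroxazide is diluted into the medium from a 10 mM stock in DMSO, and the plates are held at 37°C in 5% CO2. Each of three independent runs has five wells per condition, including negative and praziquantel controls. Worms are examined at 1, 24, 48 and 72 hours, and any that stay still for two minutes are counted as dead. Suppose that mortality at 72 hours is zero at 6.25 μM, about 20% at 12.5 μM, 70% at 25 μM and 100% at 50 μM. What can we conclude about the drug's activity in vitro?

The first thing to settle is whether the solvent could account for the deaths, since DMSO rises along with the drug. Reaching 50 μM from a 10 mM stock is a 200-fold dilution, giving 0.5% DMSO. The 25 and 12.5 μM wells contain 0.25% and 0.125%. Adult schistosomes ordinarily tolerate these levels for 72 hours in medium with serum. To explain the curve, DMSO would have to kill most worms at a quarter of a percent, which is implausible. Healthy negative controls containing 0.5% DMSO would confirm this directly.

The other question is whether stillness means death. A paralysed worm could be scored as dead, but healthy adults in warm medium move their bodies, suckers and gut frequently, so two full minutes without movement after three days of exposure indicates severe injury. Many worms would have to recover after washout to shift the lethal concentration appreciably, and nothing here suggests that they would. Even then, the drug would still be active against them.

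The response rises steadily with concentration and crosses 50% between 12.5 and 25 μM. Half mortality lies three fifths of the way from 20% to 70%, so interpolation on a logarithmic scale gives 12.5 × 2^0.6, or roughly 19 μM.

Provided the controls behave as expected, nifuroxazide has real, concentration-dependent activity against adult S. mansoni in vitro. By the stated motility criterion, its 72-hour LC50 is roughly 19 μM, with no deaths at 6.25 μM and complete killing at 50 μM. This is moderate potency, weaker than is usual for praziquantel, and efficacy in an infected host remains a separate question.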